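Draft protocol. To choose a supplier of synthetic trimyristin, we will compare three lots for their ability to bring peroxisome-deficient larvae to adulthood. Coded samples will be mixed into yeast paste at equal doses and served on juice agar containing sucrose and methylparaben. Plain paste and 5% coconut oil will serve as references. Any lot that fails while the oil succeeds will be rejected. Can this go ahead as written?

Comments. The rejection rule assumes that a constant background affects all treatments alike. That is unsafe when part of the background attacks the system being rescued, because two individually bearable insults can together wipe out an improvement.

These larvae have impaired mitochondria, and methylparaben (nipagin) can injure mitochondria too. It can mask rescue by synthetic trimyristin on the same agar that supports rescue by coconut oil. Added stress from the preparation is a possible explanation, still untested. As drafted, the protocol could reject three active lots in a run that appears valid. Please amend it as follows.

1. Check both paste and agar for additives, then prepare fresh medium with and without methylparaben.
2. Test every lot and both references on each medium, with dose and mixing unchanged.
3. Repeat the layout with healthy larvae, watching for even slightly lower survival.
4. Allow at least five plates of 25 first-instar larvae per condition, and note microbial growth.
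5. Subtract plain-paste survival from each lot's survival within each medium. Estimate the difference between those benefits, and its uncertainty, using plates as replicates.
6. Consider rejecting or reformulating a lot only if it also fails without methylparaben.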